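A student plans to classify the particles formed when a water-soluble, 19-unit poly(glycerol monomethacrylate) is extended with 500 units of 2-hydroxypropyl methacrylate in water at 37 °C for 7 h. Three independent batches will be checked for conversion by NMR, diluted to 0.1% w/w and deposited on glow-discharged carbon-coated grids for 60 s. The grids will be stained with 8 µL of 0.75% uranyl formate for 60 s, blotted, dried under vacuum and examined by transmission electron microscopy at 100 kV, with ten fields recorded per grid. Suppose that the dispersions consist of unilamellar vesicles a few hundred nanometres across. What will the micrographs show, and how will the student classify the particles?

Uranyl formate dries into an electron-dense layer around particles and collects in their hollows, so the weakly scattering polymer looks pale against dark stain. Drying also removes the water inside a vesicle, causing its membrane to sag or fold, whereas a solid particle stays comparatively full.

Could this preparation create a misleading morphology? It would have to reorganise the chains or erase the distinction between hollow and solid objects. However, these 500-unit, water-insoluble blocks rearrange very slowly, and a minute in stain gives them little opportunity. Dilution to 0.1% also limits crowding on the grid. The main distortion is collapse, which may increase the apparent diameter but helps reveal that the particles are hollow.

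The micrographs will therefore show round or slightly crumpled objects a few hundred nanometres across, many with pale rims, folds and darker, stain-filled depressions, resembling deflated balls. They will be readily distinguished from small solid spheres or thin worms. Seeing these features across all three batches, the student will correctly classify the particles as vesicles.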